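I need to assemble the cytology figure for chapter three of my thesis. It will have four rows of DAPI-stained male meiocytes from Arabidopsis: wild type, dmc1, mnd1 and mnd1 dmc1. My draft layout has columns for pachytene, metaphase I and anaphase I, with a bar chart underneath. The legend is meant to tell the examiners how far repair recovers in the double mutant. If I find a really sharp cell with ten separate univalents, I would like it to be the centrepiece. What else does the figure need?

My columns all end before the sister chromatids separate, and for this genotype that matters. A large minority of male mnd1 dmc1 cells look like dmc1 in meiosis I, with ten seemingly sound univalents. The others have links and fragments, though fewer or milder than in mnd1. By the second division, after the sisters part, almost every cell has fragments. My centrepiece would suggest a recovery that the cells do not achieve.

Why would a chromosome look whole and then turn up in pieces? Cohesion might hold a broken piece against its sister until they separate. It is also possible that unresolved links between sisters tear at separation and make new fragments. I can offer both as possibilities, but I cannot choose between them. Fortunately the layout does not depend on the answer, since either would show at the same stage.

So I have five jobs.

1. I will add an anaphase II column for all four rows. A metaphase II picture will not do, because the sisters are still together.
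2. I will show both kinds of double-mutant meiosis I cell, clean and damaged, so that the prettier one does not stand for the majority.
3. I will put arrowheads on fragments and chromatid links. Uneven groups of whole chromosomes get none, as random segregation of univalents accounts for those.
4. I will chart the fraction of fragmented cells separately for metaphase I to anaphase I and for anaphase II, giving the number scored. Any spare microscope hours go to anaphase II, since extra early cells cannot fix the problem.
5. I will write the legend from the anaphase II counts.

If nearly all of those cells are fragmented, my legend will read, "Loss of DMC1 moderates the meiosis I phenotype of mnd1, but repair remains defective."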